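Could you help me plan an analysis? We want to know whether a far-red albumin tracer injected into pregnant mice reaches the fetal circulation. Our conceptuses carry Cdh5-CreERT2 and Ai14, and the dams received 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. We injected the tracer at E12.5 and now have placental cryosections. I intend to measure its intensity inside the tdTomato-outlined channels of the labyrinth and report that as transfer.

Assign each channel to a circulation before measuring, or you may score tracer in maternal blood as transferred. Your pulse labels most fetal endothelium and about 70% of hematopoietic progenitors, but it also labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I). Both border maternal blood. Layer II (SynT-II) stays unlabeled.

1. Stain for MCT1, which marks SynT-I, and MCT4, which marks SynT-II, choosing fluorophores separable from tdTomato and your tracer.
2. Resolve the layers by confocal microscopy. Starting from maternal blood, expect red trophoblast, a tdTomato-negative MCT4 band, and then red endothelium.
3. Call spaces on the MCT1 side maternal and those on the MCT4 side fetal. Confirm fetal vessels with Endomucin on adjacent sections.
4. Measure the tracer separately in each compartment, subtracting background from an uninjected control. Only signal in confirmed fetal lumens supports transfer.

The evidence for this pattern is limited, and trophoblast labeling may be incomplete. Check it in your first few placentas, and use the stains to classify unlabeled channels too.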